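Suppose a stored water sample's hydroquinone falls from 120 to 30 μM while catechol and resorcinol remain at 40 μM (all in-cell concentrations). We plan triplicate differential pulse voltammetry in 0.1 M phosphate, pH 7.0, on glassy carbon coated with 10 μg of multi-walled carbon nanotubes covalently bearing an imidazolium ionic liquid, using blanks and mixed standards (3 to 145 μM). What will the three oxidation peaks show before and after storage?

The hydroquinone peak will fall to about a quarter of its original height above baseline, while the catechol and resorcinol peaks will stay essentially unchanged. Against the mixed standards, they should read about 120, 40 and 40 μM before storage and 30, 40 and 40 μM afterwards.

At pH 7, hydroquinone oxidises first, at roughly 0.1 V against Ag/AgCl, followed by catechol at roughly 0.2 V and resorcinol at roughly 0.6 V. Within the linear range, each peak's height follows the concentration of its own isomer. Catechol and resorcinol need not give equal heights, because each has its own calibration slope.

Could such a large change in hydroquinone alter the other two readings? That would require either substantial peak overlap or a surface so crowded that the isomers compete for it. Hydroquinone and catechol do tend to merge on bare glassy carbon, but the nanotube coating speeds electron transfer and sharpens the peaks, so differential pulse voltammetry can resolve their gap of roughly 100 mV. At only a threefold excess, hydroquinone's tail adds little at the catechol maximum, and resorcinol is much further away. The coating also provides a large surface for these micromolar concentrations, all of which lie within the range of standards that themselves contain the three isomers together. Interference is therefore too small to change the pattern.

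Overlaid, the traces will show three peaks at nearly the same potentials, with only the first shrinking appreciably, corresponding to a loss of 90 μM, or 75%, of the hydroquinone.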